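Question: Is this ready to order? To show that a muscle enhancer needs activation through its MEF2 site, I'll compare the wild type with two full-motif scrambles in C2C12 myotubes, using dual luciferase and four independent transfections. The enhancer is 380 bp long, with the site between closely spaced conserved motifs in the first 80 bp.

Best answer: Both mutants keep a broken piece among closely fitted working pieces. In such arrangements, failure can come from the broken piece getting in the way as well as from its lost contribution. Your scrambles might derange the adjacent proteins and inflate the apparent need for MEF2. Evidence for this is thin and comes from limb, but there several substitutions can silence an enhancer that withstands deletion of the site.

Add two nested truncations, removing perhaps 90 and 120 bp, to the same plates. If they and the scrambles all lower luciferase, activation is supported. If only the scrambles do, test a 50–80 bp inversion around the site, with and without a scramble. Two active inversions would favor local disruption.

Truncation might also conceal an activator by removing a nearby repressor. So before dismissing MEF2 input, particularly if inversion doesn't help, mutate the flanking motifs alone and with a scramble, and see whether activity rises or returns.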